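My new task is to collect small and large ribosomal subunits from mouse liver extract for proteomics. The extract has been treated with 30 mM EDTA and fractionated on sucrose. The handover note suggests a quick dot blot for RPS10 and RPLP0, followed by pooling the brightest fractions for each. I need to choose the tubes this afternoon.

These fractions come from chelating magnesium, which splits ribosomes but also relaxes rRNA and sheds proteins. In human lysate, this dose apparently sends nearly all RPS10 to the top and frees some RPLP0. My brightest RPS10 dot could therefore contain no small subunits. I will run RNA from every tube and pool by 18S and 28S rRNA, expecting those particles to lack some proteins. Evidence from one human line cannot settle what mouse liver does, so I will compare both markers with the rRNA across the entire gradient.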